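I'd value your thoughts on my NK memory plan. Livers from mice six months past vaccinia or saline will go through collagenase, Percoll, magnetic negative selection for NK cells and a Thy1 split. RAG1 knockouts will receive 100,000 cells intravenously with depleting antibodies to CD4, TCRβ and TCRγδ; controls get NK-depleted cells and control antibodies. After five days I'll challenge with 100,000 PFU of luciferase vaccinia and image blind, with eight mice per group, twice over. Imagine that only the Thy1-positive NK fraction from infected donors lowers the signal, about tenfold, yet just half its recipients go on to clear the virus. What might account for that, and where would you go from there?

I picture myself as one of these NK cells. After months in a liver sinusoid, I spend hours being digested, spun and sorted without IL-15. Then I am injected, lodge briefly in the lung, and may or may not reach a supportive niche. If I survive, I have five days to recover, although the RAG1 knockout's own NK cells compete with me. Only a minority of my companions will be there when the virus arrives. That handling could weaken protection, but cells from saline donors endure it too, so it would not create a difference that depends on vaccination.

Could the protector really be a memory T cell travelling beside me? It carries Thy1 and would welcome an empty host. Yet at a rough 1 to 2% contamination, there would be 1,000 to 2,000 such cells, only some specific for vaccinia, and they must survive both transfer and the anti-TCRβ antibody, which also targets CD8 cells. Meanwhile, the NK-depleted controls should receive far more T cells with no depletion, and in your scenario they do not lower the signal. A few survivors outperforming that population is unlikely.

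Once challenged, I can kill infected cells and release interferon gamma, but I have no antibody or T cell response coming to finish the job. A tenfold reduction still leaves replicating virus, so small differences in engraftment or early spread can decide whether we eliminate it or are outrun.

I would read this as real, partial protection by primed Thy1-positive NK cells, at a dose near the threshold for clearance. Next I'd titrate congenically marked cells, at perhaps 30,000, 100,000 and 300,000, and relate donor cell numbers and early signal to outcome, expecting clearance to rise with dose. I'd confirm clearance by plaque assay, including ovaries in females, and stain the same mice for T cells. An unrelated challenge would then test whether the memory is specific to vaccinia.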